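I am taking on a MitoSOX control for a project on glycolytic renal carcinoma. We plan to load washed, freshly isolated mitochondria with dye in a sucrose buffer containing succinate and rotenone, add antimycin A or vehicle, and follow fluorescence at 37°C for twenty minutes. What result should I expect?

Respiratory inhibitors and a glycolytic line make me pause, because an insult can pass unnoticed wherever another supply route compensates. In intact cancer cells, hours of these drugs may hardly increase MitoSOX until glucose is also withdrawn, probably because glucose provides ATP and antioxidant NADPH. That varies from lab to lab, and with whole cells I would check it by treating with and without glucose.

Such protection needs glucose and the cytosolic enzymes that use it, though. Washed mitochondria in this buffer have neither, whatever the habits of the cells they came from. Succinate feeds electrons in beyond the rotenone block, and antimycin promotes their leakage to oxygen at complex III. This is a textbook way to generate superoxide.

I expect fluorescence to climb faster with antimycin than with vehicle. I will use the planned buffer, match mitochondrial protein between samples, and compare the slopes.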